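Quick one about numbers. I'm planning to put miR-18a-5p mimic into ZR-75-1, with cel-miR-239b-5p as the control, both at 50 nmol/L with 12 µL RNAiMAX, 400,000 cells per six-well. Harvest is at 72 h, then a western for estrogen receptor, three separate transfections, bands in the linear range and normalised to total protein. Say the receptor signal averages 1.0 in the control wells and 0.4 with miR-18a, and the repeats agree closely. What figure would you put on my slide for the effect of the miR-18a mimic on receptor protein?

The number depends on whether anything besides the miR-18a sequence could lower that band relative to the control. At 50 nmol/L, a mimic can compete with endogenous microRNAs for Argonaute, and the lipid can stress cells. However, your control receives the same amount of duplex and RNAiMAX, so it carries broadly the same burden. The two duplexes may not load identically, but that difference alone would have to more than halve the receptor to explain your result. Competition also tends to release microRNA targets from repression, so it would generally raise them. If miR-18a had no effect of its own, I would expect a ratio near 1. ESR1 is an established miR-18a target, which makes real repression much the likelier explanation.

The other possibility is that the band is weaker because the mimic leaves fewer cells by 72 hours. The western responds to the amount of receptor in the lane, and your total protein normalisation corrects for reduced yield, while working in the linear range makes the ratio meaningful. Slower growth could alter receptor abundance somewhat, but it would need to be a drastic change to account for this drop, and obvious cell loss would be visible at harvest.

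I would put a 60% reduction on the slide, since (1.0 − 0.4)/1.0 = 0.6. A suitable caption is "miR-18a-5p mimic reduced estrogen receptor protein by about 60% relative to control mimic in ZR-75-1 cells (50 nmol/L, 72 h, n = 3 independent transfections)." Show the three values with their mean and spread. That figure is the average effect across the culture, so it needs no correction for transfection efficiency.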